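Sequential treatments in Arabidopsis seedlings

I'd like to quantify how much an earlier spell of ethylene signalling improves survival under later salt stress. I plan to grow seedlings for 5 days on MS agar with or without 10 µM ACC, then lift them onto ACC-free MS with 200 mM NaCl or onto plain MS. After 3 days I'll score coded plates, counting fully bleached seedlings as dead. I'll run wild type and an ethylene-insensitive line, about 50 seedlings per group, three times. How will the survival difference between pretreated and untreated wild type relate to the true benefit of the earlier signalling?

Seedlings will carry some ACC with them, so ethylene production will not stop the moment you transfer them. However, free ACC is quickly oxidised or conjugated, and it also diffuses into the fresh agar. Without resupply, the excess should fade over roughly hours, a short tail beside five days of pretreatment and three days of salt. Salt itself also stimulates ethylene production in both groups. Carryover is therefore unlikely to add much protection.

The wild-type survival difference should be a reasonable estimate of the benefit of the earlier signalling. Expect better survival after ACC, little or no gain in the insensitive line, and nearly complete survival on plain MS.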